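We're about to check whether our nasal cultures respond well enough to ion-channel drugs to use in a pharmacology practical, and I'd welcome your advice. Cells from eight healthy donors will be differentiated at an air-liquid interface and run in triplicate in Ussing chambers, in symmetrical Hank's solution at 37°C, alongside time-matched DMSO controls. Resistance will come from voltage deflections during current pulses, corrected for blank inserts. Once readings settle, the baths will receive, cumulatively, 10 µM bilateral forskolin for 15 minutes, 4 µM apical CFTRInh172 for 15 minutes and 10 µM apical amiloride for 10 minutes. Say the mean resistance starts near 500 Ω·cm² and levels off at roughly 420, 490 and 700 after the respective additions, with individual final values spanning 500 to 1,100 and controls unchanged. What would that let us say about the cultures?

Let's follow a cell into the chamber. It goes from air to warm, stirred saline, and its sodium and chloride transport adjust while we wait for a steady baseline. It then faces another 40 minutes of submersion. Could it deteriorate enough to mimic the responses? The DMSO controls share that experience and stay flat, and drift would hardly reverse direction on cue.

Forskolin raises cAMP within minutes and CFTR opens. Since parallel pathways add as conductances, we'll convert: 500 to 420 Ω·cm² is 2.00 to 2.38 mS/cm². CFTRInh172 then closes CFTR although cAMP remains high, taking us to 2.04 and removing about 90% as much conductance as forskolin added. Finally, amiloride blocks ENaC within seconds, and we reach 1.43, a fall of 0.61. Each plateau tells us that the cell has had time to respond.

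Could the highest final values be an artefact of giving amiloride on top of two other drugs? Our cell now has both major apical routes largely shut, so resistance mostly reflects its tight junctions. If we remove the same 0.61 mS/cm² from inserts at about 385 and 660 Ω·cm², we get roughly 500 and 1,100. Ordinary differences in tightness can therefore produce the whole span without any special drug interaction. Raised cAMP may alter the size of the ENaC response somewhat, but resistance had settled near baseline beforehand and rose when amiloride arrived.

We could therefore say that the cultures form a sound barrier and show the responses expected of functional CFTR and ENaC, making them suitable for the practical. We'd have students compare each insert with its own preceding plateau, preferably in conductance, and describe the last step as the amiloride response after forskolin and CFTR inhibition. As the CFTR steps are only 70 to 80 Ω·cm², we'd choose the donors that show them most clearly.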